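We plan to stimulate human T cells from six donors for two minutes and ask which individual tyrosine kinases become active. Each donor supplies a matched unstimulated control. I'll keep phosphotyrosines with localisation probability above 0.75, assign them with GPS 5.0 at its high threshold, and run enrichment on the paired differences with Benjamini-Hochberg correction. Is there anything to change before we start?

Donor variation is what most people would query, and your pairing already accounts for it.

I'd look at the step where you keep only each model's best matches and then treat the resulting lists as separate evidence. Models can be surest about the very same cases. When they are, what distinguishes them lies among the middling scores, which a demanding threshold deletes.

In your experiment, the cases everyone agrees on could be the classic receptor signalling sites, perhaps favoured through training on annotated substrates. Their response would make idle kinases look active alongside the real ones, and multiple-testing correction wouldn't tell you which was which.

Whatever the explanation, GPS 5.0 tyrosine predictions are less distinct at the high threshold (4% false positives) than at the low one (15%), and the confusion extends to distantly related kinases. Make low your provisional choice. Using known human phosphotyrosines, calculate intersection over union for all pairs of sets at 15%, 9% and 4%, and count the kinases reaching about 0.5 with any partner. Check too whether sites found in more databases receive more assignments at 4%, a sign of study bias. Settle on the threshold with least overlap and sufficient coverage, and name kinases that still overlap strongly only as a group.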